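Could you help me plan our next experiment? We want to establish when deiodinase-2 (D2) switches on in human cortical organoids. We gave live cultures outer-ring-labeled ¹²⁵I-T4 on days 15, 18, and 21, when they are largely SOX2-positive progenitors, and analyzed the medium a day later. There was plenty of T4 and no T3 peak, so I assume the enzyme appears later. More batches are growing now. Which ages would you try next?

Repeat the same ages, but measure conversion in sonicated tissue with unlabeled T3 added. Progenitor-rich organoids can leave the medium free of detectable T3 even while D2 is active. They may retain the hormone, though this explanation is unproven, and they also contain deiodinase-3 (D3), which can degrade it. Extracting a whole sonicate reaction removes the need for export, while the added T3 competes with your labeled product for D3.

Pilot the following conditions first.

1. Collect several pools from each batch at each exact age, and rinse them in cold PBS. Repurify your tracer on LH-20 on the assay day.
2. Sonicate the pools on ice in 0.1 M phosphate buffer containing 1 mM EDTA and 0.25 M sucrose. Save some for protein determination before bringing dithiothreitol to 20 mM.
3. In 200 µL of that buffer, mix 50–100 µg protein with 1–2 nM T4, roughly 100,000 cpm tracer, and **10 nM unlabeled T3**. Use one T4 concentration for all ages.
4. Hold at 37°C for 1–3 hours, including blanks without tissue.
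5. Stop with 400 µL cold methanol and centrifuge. Dilute the supernatant in 20 mM ammonium acetate for radiochromatography.
6. Subtract the blank from the fraction of counts in T3, double it to allow for label released as iodide, and multiply by total pmol T4. Divide by mg protein and hours, then average each batch's pools at each age.

Adjust time and protein until formation is linear and less than 20% of the T4 is used. Expect labeled iodide and T3 to increase about equally, and raise the unlabeled T3 if T2 or reverse T3 emerges. To confirm D2, check that 100 nM unlabeled T4 suppresses tracer conversion while 1 mM propylthiouracil has little effect.

The resulting curve describes enzyme capacity. The age at which T3 release begins is unknown, so pair any negative medium result from older organoids with a sonicate too.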